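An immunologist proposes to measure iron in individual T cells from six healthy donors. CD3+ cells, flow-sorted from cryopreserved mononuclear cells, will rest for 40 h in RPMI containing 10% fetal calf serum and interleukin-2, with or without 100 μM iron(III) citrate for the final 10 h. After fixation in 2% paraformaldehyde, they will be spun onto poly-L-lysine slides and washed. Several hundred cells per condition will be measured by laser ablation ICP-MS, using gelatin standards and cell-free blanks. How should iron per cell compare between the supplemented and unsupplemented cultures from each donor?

Laser ablation ICP-MS vaporises each cell and counts its iron ions, regardless of their original chemical form. Subtracting cell-free blanks and calibrating against gelatin standards converts each signal into a mass, typically in the femtogram range for a lymphocyte. Fixation retains protein-bound iron, including that stored in ferritin, and is the same for both conditions.

RPMI contains no added iron, and 10% calf serum supplies only a few micromolar, much of it on bovine transferrin, which human cells use poorly. Adding 100 μM iron(III) citrate raises the supply by roughly twentyfold or more and far exceeds the available transferrin binding capacity. Most of the supplement is therefore non-transferrin-bound iron.

The main question is whether rested T cells can acquire much iron in 10 hours, since they express little transferrin receptor. That would matter if transferrin were the only route, but T cells can also take up iron from ferric citrate independently of it. Ten hours is long enough for uptake and for ferritin synthesis to begin storing the excess. Washing removes dissolved supplement, and the blanks account for residue on the slide. Any iron remaining on cell surfaces will be counted too, so the measurement is strictly of cell-associated iron.

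Supplemented cultures should therefore contain more iron per cell than the unsupplemented cultures from the same donor. The rise should be much smaller than the rise in medium concentration, because uptake is limited and regulated, and its exact size cannot be predicted from the dose. Individual cells will vary widely, giving overlapping distributions with the supplemented one shifted upwards. Several hundred cells will define each culture's median well, and those medians should be compared as six donor pairs, with an increase expected in most or all of them.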